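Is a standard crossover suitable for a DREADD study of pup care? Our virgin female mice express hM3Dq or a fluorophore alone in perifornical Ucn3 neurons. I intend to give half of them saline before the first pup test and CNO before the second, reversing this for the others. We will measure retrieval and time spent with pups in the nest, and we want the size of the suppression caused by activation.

A crossover assumes that the first session leaves no lasting change, but your saline-first females will be learning to parent. One unstimulated encounter can make that care resistant to later activation of these neurons. Counterbalancing would expose half your cohort to this and dilute the effect, and drug washout does not remove learning.

Keep all females away from pups until testing, and habituate them to injections using saline alone. Then give CNO, saline, CNO in that order to everyone, including the fluorophore controls. Keep the dose and injection-to-test delay constant, with fixed gaps long enough for washout. Offer two pups aged one to four days for five minutes from first snout contact, ending immediately if either is bitten.

Analyse the group-by-session interaction, retaining non-retrievers with censored latencies. Expect the deficit chiefly in the second CNO session, by which time controls should have improved. Compare the groups on the saline day, since lingering suppression would shrink the contrast.

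The order effect rests on sparse optogenetic evidence, so pilot both orders with CNO if you can.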